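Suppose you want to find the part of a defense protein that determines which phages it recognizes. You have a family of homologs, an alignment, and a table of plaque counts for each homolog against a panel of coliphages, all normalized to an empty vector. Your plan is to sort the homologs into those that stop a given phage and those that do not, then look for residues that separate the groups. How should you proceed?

Each count in that table arose when an infection spread far enough to leave a visible hole. A defense that merely lowers the yield may leave just as many holes. You could therefore put a homolog that recognizes the phage in the wrong group, however often you replate.

So check the groups by measuring phage multiplication in broth, where a fivefold loss per cycle would compound to 125-fold over three cycles. For every pair, grow defense and control strains to equal exponential density, confirming that expression does not slow growth. Add 0.001 to 0.01 phage per cell, and put the same dose in cell-free medium to measure input. Shake for about three hours, aiming for hundredfold amplification or more in the control, and stop before it plateaus. Remove the cells and titer on a defense-free host.

Calculate R as final titer over input, and protection as log10(control R / defense R), from at least three biological replicates. Call a pair "no defense detected" only when both assays are negative. Now you can return to your alignment.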